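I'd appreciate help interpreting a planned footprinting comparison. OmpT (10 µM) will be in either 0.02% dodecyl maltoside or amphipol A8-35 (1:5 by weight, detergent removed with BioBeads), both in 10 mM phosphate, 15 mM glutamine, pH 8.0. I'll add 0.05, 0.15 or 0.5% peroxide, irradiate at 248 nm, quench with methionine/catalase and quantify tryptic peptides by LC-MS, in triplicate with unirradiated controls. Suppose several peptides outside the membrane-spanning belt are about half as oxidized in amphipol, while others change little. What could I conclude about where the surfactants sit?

Oxidation depends on both accessibility and radical dose. You have roughly 1.7 mg/mL amphipol against 0.2 mg/mL detergent, so extra scavenging by the polymer is worth considering. However, scavenging in solution would lower labelling across the protein, whereas you see some peptides halved and others barely changed. Those unchanged peptides, provided they are labelled above the unirradiated background, act as internal dosimeters, and your peroxide series will show whether they respond to dose. A general loss of radicals therefore does not explain this pattern.

The protection is local, and its position outside the belt suggests that A8-35 reaches surfaces that dodecyl maltoside leaves exposed. Mapping the peptides onto the structure will show whether they adjoin the belt or form more distant patches. Footprinting cannot itself distinguish direct coverage from a local conformational change, and unchanged belt peptides may simply be covered by both surfactants.

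The best-supported interpretation is that amphipol contacts or shields specific extramembrane regions of OmpT, while the detergent stays more closely confined to the hydrophobic belt.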